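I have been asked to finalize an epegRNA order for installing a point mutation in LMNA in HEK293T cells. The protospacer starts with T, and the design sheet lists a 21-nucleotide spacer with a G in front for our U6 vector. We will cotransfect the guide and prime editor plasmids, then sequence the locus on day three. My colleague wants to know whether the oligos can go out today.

A hasty review would reject this spacer for its length and delay a reasonable order. That extra G is a concern when virus-like particles deliver editor protein already loaded with guide. The dose is then small and fleeting, nothing makes up for poor loading, and I would keep the spacer at 20 nucleotides. Our cells are getting plasmids, however, and will keep making both components for days. An added G is often tolerated under those conditions, and it helps U6 transcription. I will order the oligos as drawn and measure editing as planned.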